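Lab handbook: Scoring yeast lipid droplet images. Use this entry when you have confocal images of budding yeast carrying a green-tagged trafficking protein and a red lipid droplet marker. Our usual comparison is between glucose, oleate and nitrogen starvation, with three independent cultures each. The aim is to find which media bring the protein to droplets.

1. Plot both colors along lines through droplets in every medium, because one protein can adopt different arrangements. Keep overlap scoring only if the peaks line up.
2. If puncta flank the droplets anywhere, use the steps below for the whole comparison. A droplet mask excludes those puncta, while a background annulus collects them and can make arrival read as departure.
3. Median-filter, top-hat-filter and threshold each color, so that noise and haze are not counted.
4. In a sliding square, count droplet pixels (m), protein pixels (p) and pixels belonging to either (u). Calculate min(m/p, p/m) × (m + p)/(2u), which credits neighbors even without overlap.
5. Average squares containing both colors, then compare culture means, since cultures are the replicates.
6. Use a square size chosen beforehand from powers of two on pilot controls, because tuning on final data exaggerates significance.
7. Vary thresholds, count discarded squares and check distances against puncta randomized within the same region. The index has had little validation, and crowding alone can raise it.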